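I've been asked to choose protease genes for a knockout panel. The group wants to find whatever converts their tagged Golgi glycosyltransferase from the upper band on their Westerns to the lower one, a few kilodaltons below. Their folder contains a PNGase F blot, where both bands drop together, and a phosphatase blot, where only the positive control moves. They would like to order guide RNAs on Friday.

Two forms of an N-glycoprotein can differ by phosphate and yet merge under phosphatase only after the glycans are off. These blots therefore don't establish that there is a protease to find. The control shows an active enzyme, but the target's phosphate could be shielded or its shift masked.

Before picking genes, I'll divide a lysate among mock, each enzyme alone, and both, with protease inhibitors and no phosphatase inhibitors. Handling stays identical: SDS denaturation, nonionic detergent, the PNGase F incubation, then the phosphatase incubation with cofactors. I'll run them together on a gel suited to the deglycosylated size.

Friday's order hangs on PNGase F alone versus both. If two bands become one holding about their total signal, and inactivated phosphatase can't reproduce that, phosphorylation is probable and the panel should wait. If both survive complete digestion, cleavage is worth pursuing, alongside O-glycosylation and alternative initiation, with resistant phosphate still possible.

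I don't know how common this trap is, since the evidence is sparse. Checking costs far less than making knockouts.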